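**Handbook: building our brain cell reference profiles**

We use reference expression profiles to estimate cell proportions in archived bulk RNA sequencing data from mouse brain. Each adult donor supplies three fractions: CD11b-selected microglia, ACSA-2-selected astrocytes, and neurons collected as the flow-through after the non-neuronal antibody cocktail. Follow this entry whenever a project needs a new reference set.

1. Assay Cldn5, Olig2 and Map2 in pilot flow-through, because escaped endothelium or oligodendrocytes would later be counted as neurons.
2. If endothelium persists, supplement the anti-biotin beads with 10 µL of CD31 MicroBeads to retain it.
3. If oligodendrocytes persist, try anti-O4 depletion first, since the cocktail can miss them.
4. Repeat the assay, as outcomes elsewhere are mixed.
5. Quantify cells and RNA, because yields vary over tenfold between protocols. Below roughly 100 ng, give all three fractions the same low-input preparation so they stay comparable.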